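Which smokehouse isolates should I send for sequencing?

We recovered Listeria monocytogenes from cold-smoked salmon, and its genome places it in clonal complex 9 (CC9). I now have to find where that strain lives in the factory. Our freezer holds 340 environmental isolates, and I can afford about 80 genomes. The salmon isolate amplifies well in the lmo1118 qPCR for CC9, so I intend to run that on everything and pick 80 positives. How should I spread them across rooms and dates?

Before dividing up those genomes, set some aside for negatives. Near-identical members of one clone can differ in whether they carry lmo1118, probably because flanking insertion sequences delete it. Your salmon isolate amplifying does not mean its relatives will. Drop an isolate only when you have shown that it belongs to another CC.

1. List the CCs previously found in the factory or, failing that, those common in fish processing. Check any existing CC9 genomes for the marker.

2. Run known positives and negatives for each assay at similar DNA input, such as 5–15 ng per reaction. Put each cycle threshold (Ct) cutoff just above the early cluster of true positives. Published cutoffs can admit late signals from the wrong CC, which could make you discard a match. Leave intermediate values unassigned.

3. Run the CC9 assay and keep the positives.

4. Test the negatives for other CCs, commonest first, removing clear positives after each round.

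5. Confirm that the leftovers are L. monocytogenes and reserve genomes for them. Include a few excluded isolates to verify their assignments.

6. Spread the remaining slots over marker positives from different rooms and dates. If money runs short, sample both positives and leftovers, and report unsequenced candidates as unresolved.

7. Call matches by genome-wide distance to the salmon isolate, whatever the qPCR said.

Then estimate the share of CC9 that the marker missed as Uf/(P + Uf). P counts marker positives, U counts unassigned isolates, and f is the fraction of sequenced unassigned isolates that are CC9. Search their reads to distinguish gene loss from PCR failure, since the region can assemble poorly.

Often only a few percent are missed, but in an affected clone it can be a tenth to a third. Evidence for such heavy loss is limited to one clone, so calculate your own figure. The extra assays help less if you have many unexpected CCs, and are unnecessary if you can sequence every negative.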